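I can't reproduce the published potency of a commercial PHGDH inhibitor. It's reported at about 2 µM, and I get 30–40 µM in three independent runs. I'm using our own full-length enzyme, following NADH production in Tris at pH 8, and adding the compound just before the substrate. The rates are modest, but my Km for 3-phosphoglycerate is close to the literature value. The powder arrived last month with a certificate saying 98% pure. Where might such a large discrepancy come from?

I would suspect assay conditions, starting with the missing preincubation, since some PHGDH inhibitors act slowly or covalently. Compare 0, 30 and 60 minutes with enzyme, using matched DMSO controls. A falling IC50 confirms time dependence. Try omitting any DTT too, as it can consume thiol-reactive compounds.

Your modest rates also suggest product buildup. The equilibrium is unfavourable and NADH inhibits, so early flattening can mask inhibition despite a reasonable Km. Add diaphorase with resazurin to recycle NADH, ideally with PSAT1 and glutamate.

Match the paper's NAD+, 3-phosphoglycerate and enzyme concentrations as well, since excess of any can raise the IC50, and check whether it used a truncated construct.

If the gap persists, make a fresh stock, check solubility in buffer and confirm identity by LC-MS.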